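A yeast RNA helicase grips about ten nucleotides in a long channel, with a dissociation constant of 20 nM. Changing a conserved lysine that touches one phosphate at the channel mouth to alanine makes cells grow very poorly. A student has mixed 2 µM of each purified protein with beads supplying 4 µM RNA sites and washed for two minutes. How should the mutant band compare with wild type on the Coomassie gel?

Expect a similar or slightly weaker band. Conservation and poor growth suggest an empty lane, but neither measures binding, and the lysine could matter for another activity.

A band contains protein that first bound and then survived washing. For total protein P, total sites R and bound fraction f, mass action gives Kd = (1 − f)(R − fP)/f. Solving gives

f = [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd.

Wild type is therefore 99% bound. The mutant keeps all its other channel contacts, so it probably still binds tightly. Even at a tenfold higher Kd of 200 nM, it would be 92% bound.

Washing without rebinding multiplies f by exp(−koff × t), with dissociation rate koff and wash time t. An illustrative 0.001 per second leaves 89% after two minutes. Twice that rate leaves 79%, and ten times leaves 30%. One peripheral contact gives little reason to assume the last case.

Evidence for this expectation is limited and differs between laboratories, so check it by titrating both proteins against trace RNA in a gel shift.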